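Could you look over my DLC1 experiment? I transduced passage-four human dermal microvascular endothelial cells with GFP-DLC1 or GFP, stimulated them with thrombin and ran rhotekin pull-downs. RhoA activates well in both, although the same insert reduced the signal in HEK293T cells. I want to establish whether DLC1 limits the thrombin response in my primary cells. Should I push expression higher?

Change the readout first. Endothelial DLC1 can block Rho activation at the basal membrane while whole-cell RhoA-GTP stays high, whatever happens in HEK293T.

Image the active-Rho relocation sensor dT-2xrGBD by total internal reflection fluorescence in cells carrying GFP, GFP-DLC1 or catalytically dead DLC1. Collect frames every 10 seconds, starting 3 minutes before thrombin. Divide each footprint's background-subtracted intensity by its prestimulus mean, and compare groups 2 minutes after addition. A flat wild-type trace with both controls rising indicates inhibition. Evidence on effect size is sparse, so run a pilot.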